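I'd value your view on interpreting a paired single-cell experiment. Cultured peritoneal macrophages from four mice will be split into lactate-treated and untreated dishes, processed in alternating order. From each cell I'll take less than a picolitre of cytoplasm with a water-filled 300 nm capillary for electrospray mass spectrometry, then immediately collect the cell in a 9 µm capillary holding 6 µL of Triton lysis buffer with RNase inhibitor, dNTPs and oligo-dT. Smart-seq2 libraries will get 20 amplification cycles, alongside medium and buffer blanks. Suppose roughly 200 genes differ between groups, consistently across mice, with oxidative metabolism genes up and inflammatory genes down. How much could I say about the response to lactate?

Let's start with what the sequencer counts: polyadenylated RNA that reaches the lysis buffer. If lactate did nothing, what could give us 200 consistent differences?

We might suspect the puncture. A macrophage holds only a picolitre or so, so we could remove an appreciable share of its RNA. But that loss is largely indiscriminate and affects both groups, costing us rare transcripts and sensitivity. A stress response needs several minutes or more to build up mature messages, and we collect immediately. To mimic our result, either effect would have to be strongly treatment-dependent and push two gene programmes in opposite directions. That is unlikely, and similar detected gene counts and Fos and Egr1 levels would reassure us further.

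We could also pick up ambient RNA, which twenty cycles would readily amplify. However, it would have to rival a whole cell's contribution, and our medium and buffer blanks would reveal that. Alternating the dishes takes care of drift during the session. With no lactate effect, then, we would expect noisy, intermingled groups with no coherent shift repeated in four mice.

So we can say that lactate treatment shifts these cultured macrophages towards higher oxidative metabolism gene expression and lower inflammatory gene expression, at the dose and time tested. Attributing that to the lactate anion itself assumes matched pH and osmolarity. The result is a credible transcriptional response, while claims of increased respiration or reduced cytokine secretion would need those functions measured.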